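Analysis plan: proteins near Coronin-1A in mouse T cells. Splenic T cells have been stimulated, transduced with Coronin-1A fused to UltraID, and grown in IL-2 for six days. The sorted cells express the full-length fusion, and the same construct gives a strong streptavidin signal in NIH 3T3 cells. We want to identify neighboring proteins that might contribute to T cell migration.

Labeling conditions will be established in the T cells before any material goes to mass spectrometry. In expanded primary human T cells, the customary 50 µM biotin for 10 minutes can leave no detectable signal, and labeling can require tenfold more biotin and hours of exposure. Mouse cells may differ, so 500 µM for 16 hours at 37°C is our starting guess for a fresh titration.

We will cross two doses, 50 and 500 µM, with two durations, 2 and 16 hours, using an aqueous stock. Bait, GFP-UltraID and untransduced cultures will be equally activated, and each will include a sample without added biotin. All will remain in ordinary biotin-containing medium, because deprivation can stress T cells.

After thorough washing, lysates will be blotted with streptavidin. We will adopt the lowest dose and shortest time at which the bait clearly exceeds its unsupplemented sample and differs in pattern from GFP-UltraID, provided viability, CD69 and cytokine output hold steady. Candidates will be reported only after known partners are recovered and the screen is repeated.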